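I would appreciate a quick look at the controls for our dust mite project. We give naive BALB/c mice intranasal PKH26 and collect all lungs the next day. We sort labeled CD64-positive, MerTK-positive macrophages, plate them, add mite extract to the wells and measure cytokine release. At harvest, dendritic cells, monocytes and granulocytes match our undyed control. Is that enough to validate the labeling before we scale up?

Yes, your check at harvest is enough. Extra harvests matter when labeled mice undergo allergen challenges, because dendritic cells can then acquire dye temporarily and be mistaken for resident macrophages. Your cells first meet allergen in the dish, after the dye has been read and the sort is complete, so that uptake cannot affect which cells you select.

Scale up as planned. Keep the undyed mouse for setting thresholds, record the labeled fraction and confirm purity after sorting. Then compare extract and vehicle wells from each animal, treating the mouse as the replicate.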